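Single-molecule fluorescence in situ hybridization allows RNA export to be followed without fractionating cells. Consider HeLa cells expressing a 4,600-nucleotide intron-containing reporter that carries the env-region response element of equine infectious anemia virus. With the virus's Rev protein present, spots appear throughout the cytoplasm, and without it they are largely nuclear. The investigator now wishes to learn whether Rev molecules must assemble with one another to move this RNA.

Count spots with a mutant that reaches the nucleus: either L95D bearing a C-terminal SV40 nuclear localization signal, or E109K. The fusion restores localization only partly, whereas E109K localizes normally but retains some self-association and can miss dependence. Plain L95D is unsuitable because it disrupts nuclear localization along with multimerization, leaving few cytoplasmic spots even for RNAs that tolerate poor assembly.

Image a short Rev-dependent control alongside. A clearly greater loss for the reporter, each relative to wild type, supports dependence. Since dependence tends to rise with length, the conclusion covers this transcript alone.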